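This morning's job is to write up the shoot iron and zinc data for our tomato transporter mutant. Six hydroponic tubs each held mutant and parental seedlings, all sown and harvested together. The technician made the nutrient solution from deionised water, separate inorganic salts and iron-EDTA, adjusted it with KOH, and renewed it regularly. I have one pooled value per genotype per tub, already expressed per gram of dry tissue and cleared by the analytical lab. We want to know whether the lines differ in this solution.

Shoot metal values arise from what the solution makes available and what each genotype takes up and sends to its leaves. An unrecognised chelator can therefore alter a comparison. That is the risk with commercial MS mixes containing citrate, where seedling iron can fall and a zinc difference can appear that the standard formula would not give.

Here the technician started with separate inorganic salts, and the only chelator supplied was the intended EDTA. There was no premix to bring citrate in, so I'll use the normal paired analysis.

For each metal, I'll take the natural log of the mutant-to-parent ratio within each tub and plot the six values. Their mean, plus or minus 2.57 standard errors, gives a 95% interval with five degrees of freedom. Exponentiating puts the estimate and limits back on the ratio scale. If the interval excludes one, I'll report a genotype difference in that metal at this age in this solution. The nutrient recipe goes in the methods, and I can start drafting today.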